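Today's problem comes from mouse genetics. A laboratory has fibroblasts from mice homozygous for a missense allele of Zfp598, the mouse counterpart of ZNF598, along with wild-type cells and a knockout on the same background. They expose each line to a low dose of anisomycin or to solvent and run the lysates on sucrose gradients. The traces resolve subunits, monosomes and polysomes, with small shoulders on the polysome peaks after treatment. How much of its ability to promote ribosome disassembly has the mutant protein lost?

Build your score from three things together: the fall in polysomes, the rise in 60S and the rise in 80S. That is the redistribution which ZNF598 loss suppresses in human cells. A sketch of a ribosome splitting would suggest only free subunits, but 80S moves too, so keep it in.

You will be tempted by those shoulders. They are halfmers, mRNAs with an extra 40S subunit, and splitting can leave exactly that behind. Yet anisomycin produces them in human cells with no ZNF598 at all. They might be queued initiation complexes, although that is unproven. If an unchanging shoulder supplies half your score, a dead protein will look half active. Scaling the shoulders to the knockout won't save you, since you would be dividing by almost nothing. Give them their own column.

Now for the procedure. Start near 500 nM anisomycin and find the time that best separates wild type from knockout. Express polysomes, 60S and 80S as fractions of total ribosomal absorbance, trimming off the shoulders by one fixed rule. For each line and each region, subtract the solvent value from the anisomycin value, and call that Δ. Percentage loss of function is 100 × (Δwild type − Δmutant)/(Δwild type − Δknockout). Use the measured knockout Δ, which need not be zero. Average the regions where the controls differ by clearly more than replicate noise, check that they agree, and take your error bars from independent cultures.

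Then look at the solvent traces. A line that loads fewer ribosomes has fewer collisions and can pass for a defective one. If baselines differ, assess elongation by harringtonine runoff with puromycin labelling, because a polysome-to-monosome ratio cannot tell you speed.

Finally, the evidence here is thin and comes from one human neuroblastoma line, and the combined score is still a proposal. Confirm that your mouse knockout blunts these shifts before you grade the mutant.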